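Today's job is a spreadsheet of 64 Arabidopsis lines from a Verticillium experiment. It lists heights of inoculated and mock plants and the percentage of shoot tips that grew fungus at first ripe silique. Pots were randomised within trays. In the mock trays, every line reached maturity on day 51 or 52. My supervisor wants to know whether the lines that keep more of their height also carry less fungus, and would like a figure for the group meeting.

Could anything connect these two scores indirectly? Development time can, when lines mature weeks apart. Slow lines may be both more stunted and less colonised, making healthy-looking lines the heavier carriers even when the traits have separate loci. The size of that route is the product of each trait's correlation with days to maturity.

Here, though, all the lines matured within a day of one another, and those dates come from mock plants, so infection has not compressed them. There is practically no difference in pace to produce such an effect. The ordinary comparison will do.

I will divide each line's mean inoculated height by its mean mock height and plot that ratio against the percentage of colonised tips. After looking for outliers and curvature, I will calculate the correlation and bootstrap the lines for a 95% interval. A clearly negative value would mean that lines keeping more height carry less fungus. I will present it without a maturity adjustment, as a result for this isolate and season.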